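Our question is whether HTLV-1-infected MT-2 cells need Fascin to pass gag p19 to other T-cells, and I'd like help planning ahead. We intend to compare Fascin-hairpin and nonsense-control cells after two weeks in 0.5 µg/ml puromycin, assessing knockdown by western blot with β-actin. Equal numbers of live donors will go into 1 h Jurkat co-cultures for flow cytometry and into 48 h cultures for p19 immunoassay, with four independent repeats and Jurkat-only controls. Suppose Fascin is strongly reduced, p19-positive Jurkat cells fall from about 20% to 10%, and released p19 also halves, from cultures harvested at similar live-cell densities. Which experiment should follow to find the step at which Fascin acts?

The useful clue is that release and transfer fall by about the same amount. A single defect in the supply of particles could explain both, so I would look there before invoking a separate role at the cell contact.

Could the hairpin simply be making the donors sick? To halve the 48 h yield through cell loss, it would have to roughly halve the average number of producing cells. You start with equal live numbers and finish at similar densities, and the transfer defect appears within an hour. Both lines have also been through the same selection. Toxicity is therefore an unlikely explanation.

The other thing to consider is whether each donor makes less Gag, perhaps because Tax-driven viral expression has fallen. A twofold reduction would explain everything you see, and the Fascin and actin blots wouldn't reveal it. This is a real candidate for the affected step, and it is easy to distinguish from a failure to export Gag.

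I would next measure cell-associated and released Gag side by side. Wash equal numbers of live donors, culture them for a short interval, such as 6 to 24 h, and collect both cells and filtered, pelleted supernatant. Blot for the Gag precursor and processed p19, with Tax, Env and actin in the lysates, and calculate released Gag as a fraction of the total. Include a second hairpin or a hairpin-resistant Fascin rescue to confirm specificity.

If cellular Gag falls in proportion to release, follow up viral RNA and Gag stability. If precursor accumulates relative to p19, examine assembly and maturation. If cellular Gag is maintained while the released fraction halves, which I think likeliest for an actin-bundling protein, Fascin acts in trafficking, budding or detachment. Confocal imaging of Gag in donor–Jurkat conjugates, with electron microscopy if needed, would then show where it stalls.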